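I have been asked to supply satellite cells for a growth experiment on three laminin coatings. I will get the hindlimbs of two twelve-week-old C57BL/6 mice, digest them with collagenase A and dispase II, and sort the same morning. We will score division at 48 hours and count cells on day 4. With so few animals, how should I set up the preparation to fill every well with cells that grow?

I need both numbers and growth, and a plain digest costs me both. Taking muscle apart switches on p38 and JNK in satellite cells within 40 minutes. Without inhibitors, I should expect fewer cells and only about half the proportion dividing at 48 hours. Premature activation by those kinases is the likely reason, though the drugs may also work elsewhere, so I won't swap in related compounds.

My full-strength mix is 10 µM SB202190 plus 2.5 µM SP600125. Either helps in culture, but larger colonies take both.

I will collect muscle in HBSS/BSA at one-tenth strength, then mince and digest at 37 °C in 2 mg/mL collagenase A and 3 mg/mL dispase II at full strength. At 20 minutes, I'll let fragments settle, move 1 mL of upper phase into ice-cold HBSS/BSA at full strength, and replace it with fresh enzyme solution containing the drugs. After another 20 minutes, I'll pool.

Red cell lysis, staining and sorting stay at full strength, and washes get one-tenth. Both drugs go into my buffers before I fetch the mice.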